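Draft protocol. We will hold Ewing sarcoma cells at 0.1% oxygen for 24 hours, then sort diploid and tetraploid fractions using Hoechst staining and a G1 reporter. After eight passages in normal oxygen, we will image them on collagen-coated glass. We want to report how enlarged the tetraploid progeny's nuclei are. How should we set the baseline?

Comments. Diploid G2/M cells passing as tetraploid would be the usual worry, but your reporter separates them. More troubling is that every available baseline has been through the same stress, and living things can carry a condition's effects long after it ends. In mice reared on vitamin A, a protein that it induces lingers for weeks after the responsible receptor is deleted, possibly because old protein persists.

Your diploids likewise keep their hypoxic history through the sort. On evidence from one line, their nuclei can approach tetraploid size within six to ten passages, while never-hypoxic diploids stay unchanged. Dividing by the exposed diploids could hide most of the enlargement.

1. Sort both fractions from an unexposed culture too.
2. Measure all four just after sorting, every few passages and at passage eight.
3. Express areas as log2(area / reference median), using unexposed diploids of the same passage.
4. Confirm each fraction's ploidy by DNA cytometry when you image it.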